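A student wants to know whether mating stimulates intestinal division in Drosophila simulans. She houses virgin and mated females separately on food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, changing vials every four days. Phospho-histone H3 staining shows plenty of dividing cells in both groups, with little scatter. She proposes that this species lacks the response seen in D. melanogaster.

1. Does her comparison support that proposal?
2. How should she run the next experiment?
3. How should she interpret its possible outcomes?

**Answer 1.** The usual approach treats flies on identical food as matched, but their vials can diverge once the flies are added. Virgin vials may develop microbial slime, probably because no larvae disturb the surface. Microbial stress can multiply mitotic counts severalfold, enough to hide or reverse a mating effect. Tight scatter is no reassurance if most virgin vials are affected.

**Answer 2.** Her priority is a clean virgin baseline. She should pilot virgins at the planned density, temperature and transfer interval, looking daily for a shiny, sticky or mucous coating. If it appears, she should raise Nipagin to about 3 g/L for both groups, with equal solvent. Both should also get fresh food every one or two days, or sooner if the coating returns.

The dose rests on laboratory experience and may not suit this species, so she must check surfaces, survival and egg laying. Nipagin can also change the microbiota, and she needs no extra if vials stay clean and virgin renewal is low.

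She should log every surface at transfer, commit beforehand to excluding slimy vials, and report exclusions for each group. She should count mitoses at known times after mating, add cumulative lineage tracing if her species has suitable tools, and estimate the mated/virgin ratio with vials as replicates.

**Answer 3.** She should run both groups under the old and new conditions together and examine absolute counts. If virgin counts drop on clean food and a gap opens, husbandry probably explains the first result. If both groups are low, she should confirm mating, reconsider the sampling time, and include a responsive D. melanogaster strain. She can claim no appreciable response only when the baseline is clean and the confidence interval rules out a meaningful change.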